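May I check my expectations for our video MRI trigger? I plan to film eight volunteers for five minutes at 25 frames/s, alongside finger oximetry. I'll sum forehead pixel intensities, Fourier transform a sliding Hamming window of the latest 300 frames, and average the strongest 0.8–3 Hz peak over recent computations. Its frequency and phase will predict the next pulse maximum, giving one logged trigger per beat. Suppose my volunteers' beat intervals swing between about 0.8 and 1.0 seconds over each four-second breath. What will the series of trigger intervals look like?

The main concern is how much timing information survives your window. Three hundred frames span 12 seconds, or about thirteen beats and three full breaths. Your volunteers' rate swings between 1.0 and 1.25 Hz, which appears in the spectrum as a central peak near 1.11 Hz with sidebands 0.25 Hz to either side, each roughly a quarter of its amplitude. The beat-to-beat variation is carried by those sidebands, and choosing the strongest peak discards them.

Could updating the phase restore it? Very little would return, because the sidebands lie three frequency bins away, beyond the Hamming window's main lobe. The phase you extract therefore advances almost uniformly. To follow the breathing, the window would need to be well under one breath long, and averaging successive frequency estimates only smooths things further.

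Resolution is a secondary concern. Your bins are about 0.083 Hz apart, and the phase estimate effectively belongs to the window's centre, six seconds ago. Extrapolating with an uninterpolated frequency could shift triggers by roughly 0.1–0.2 seconds, with occasional jumps when the winning bin changes. Frame timing may add 40 ms steps. Neither effect would reproduce the respiratory rhythm.

Expect a nearly flat series around 0.9 seconds, with slow drift and some technical jitter, while the oximeter intervals swing from 0.8 to 1.0 seconds. Beat counts and mean rate can agree very well, yet individual intervals will be wrong by up to about 100 ms, and triggers will run alternately early and late by roughly 70 ms over each breath, on top of any fixed offset. Plot each trigger's delay from its oximeter beat to see this. If you need triggers that follow individual beats, detect each upstroke in a causally filtered forehead signal, allow for filter and pulse transit delays, and keep the Fourier estimate as a check on rate.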